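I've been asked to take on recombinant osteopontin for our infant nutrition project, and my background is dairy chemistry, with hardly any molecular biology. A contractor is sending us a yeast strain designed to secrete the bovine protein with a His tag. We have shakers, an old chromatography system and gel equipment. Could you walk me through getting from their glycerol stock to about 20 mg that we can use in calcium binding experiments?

I'd run a small trial, then grow a litre or two and purify the medium on nickel resin. First ask the contractor for the host, promoter, tag position, expected yield and phosphorylation data. Much of milk osteopontin's calcium binding comes from its phosphates, which yeast will largely fail to add unless it also makes a kinase such as FAM20C.

Assuming methanol-inducible Pichia, scrape a little frozen stock onto YPD agar and grow for three days at 30 °C, keeping the stock at minus 80. Grow one colony overnight in 25 mL of BMGY growth medium, then spin down and resuspend in BMMY induction medium at an OD600 of 1. Shake at 250 rpm and 28 °C in baffled flasks a fifth full, adding methanol to 0.5% daily. Saccharomyces would instead need galactose or no inducer, depending on the promoter.

Run daily supernatant samples on a gel for four days and choose the harvest with the most intact protein. Osteopontin runs well above its roughly 30 kDa mass and stains poorly with Coomassie, so confirm it with anti-His and anti-osteopontin blots. Even a high band can be a fragment, because yeast can clip disordered proteins and add sugars that slow them on gels. Purify a little as below and check both ends, using an Edman sequencing service for the N-terminus and, for the C-terminus, anti-His if the tag is there or an end-specific antibody otherwise. Scale up assuming you'll lose half, so 20 mg per litre calls for two litres.

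Spin out the cells, then concentrate and diafilter on a 10 kDa membrane into 20 mM Tris, 300 mM NaCl, pH 8. Dialysis also works. Filter, load onto a 5 mL nickel column, wash with 20 mM imidazole and elute with 250 mM. Gravity flow is fine. Tagless fragments may also bind through osteopontin's own histidines. If it needs more cleaning, anion exchange suits this acidic protein.

Dialyse against 5 mM EDTA to strip metals, then thoroughly against HEPES-buffered saline, avoiding phosphate because it precipitates calcium. Quantify by A280 with the calculated extinction coefficient, since Bradford underestimates it, and freeze aliquots.

Allow about a month, plus sequencing time. Run milk osteopontin alongside in your binding experiments, ideally with a dephosphorylated portion, to see how well your material represents it.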